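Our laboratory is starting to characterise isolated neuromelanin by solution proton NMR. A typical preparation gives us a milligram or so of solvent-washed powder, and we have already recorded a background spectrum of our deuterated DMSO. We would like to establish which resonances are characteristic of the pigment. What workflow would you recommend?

Above all, re-extract the same pellet two or three times before assigning anything. Initial extracts can contain weakly associated substances absent from your background spectrum, including one at 7.2 ppm that resembles melanin aromatics.

For every round, stir the solid very slowly in 0.7 mL of fresh DMSO-d6 for 48 hours, then centrifuge. You need no sonication. Only about 50 µg per milligram dissolves, so suppress water and allow around 8,000 scans at 400 MHz. Finish with diffusion-ordered NMR, distrusting resonances that wash out or move faster than dolichol's at 5.1 ppm.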